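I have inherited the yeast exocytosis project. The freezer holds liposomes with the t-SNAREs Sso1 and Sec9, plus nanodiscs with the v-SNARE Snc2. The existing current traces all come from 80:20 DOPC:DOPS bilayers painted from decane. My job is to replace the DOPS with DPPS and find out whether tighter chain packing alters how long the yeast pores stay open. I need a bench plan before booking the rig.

A pore recording reflects the lipid that actually reached the bilayer, whatever I weighed out. DPPS barely dissolves in decane, so painting could fail outright or give me convincing traces from mostly DOPC. Staying with DOPS would leave packing untested. I should therefore deposit the lipids from water and let decane help only after they are rehydrated.

For 2 mL of a 30 mM suspension in pure water, I need 60 µmol of lipid. Multiplying by each mole fraction and molecular weight gives 37.7 mg DOPC and 9.1 mg DPPS.

Each cup gets a droplet over its aperture, mixed from 5 µL of suspension and 1 µL of Sso1/Sec9 liposomes (roughly 400 µM lipid, 400 nM protein). It then lies horizontally under vacuum for 60 minutes. As soon as it is dry, I will mount it and put 25 mM HEPES, 10 mM KCl, pH 7.4, inside. A firm press on top should drive buffer through the lipid plug. Next I will fill the cis chamber with 25 mM HEPES, 100 mM KCl, and close the opening with a brush carrying only decane.

Once capacitance shows thinning, I will replace the cis buffer to wash away stray lipid and protein. Snc2 discs go in only on a quiet baseline, and multiple pores mean trying less t-SNARE. The old traces cannot serve as controls, so I need DOPS membranes made identically.

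I cannot assume that yeast SNAREs tolerate drying, since the modest support for this preparation comes from neuronal proteins. I will first check that they still make pores in DOPS. Decane remains in the membrane, and sealing does not establish DPPS content. For an indirect check, I will run both lipid batches with neuronal SNAREs and 0.5 mM free calcium, expecting synaptotagmin-1 to respond only in DOPS and synaptotagmin-7 to remain responsive in DPPS.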